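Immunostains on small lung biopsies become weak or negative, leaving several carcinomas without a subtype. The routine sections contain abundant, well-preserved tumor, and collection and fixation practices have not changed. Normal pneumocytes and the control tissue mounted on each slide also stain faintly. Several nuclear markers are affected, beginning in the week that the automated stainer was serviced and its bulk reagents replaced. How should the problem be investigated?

The likeliest cause is failed heat-induced antigen retrieval, from wrong or misdiluted buffer or a heating fault after the service. Faint controls implicate the staining run, and nuclear markers are particularly sensitive to retrieval. Hold affected results, then check the following in order.

1. Check the retrieval buffer's identity, lot, dilution, line connection and pH (usually about 9 for Tris-EDTA or 6 for citrate). Replace it with a fresh batch, then flush and prime.
2. Have the engineer verify retrieval temperature and dispense volumes, and restore any reset protocols.
3. Remake the wash buffer and check the dewaxing and detection reagents, particularly if cytoplasmic stains are also weak. Residual cleaning solution needs a thorough flush.

The quickest discriminating test uses freshly cut control sections stained for TTF-1 and p40. Compare the current setup, fresh buffer on the instrument, and offline retrieval in that fresh buffer followed by instrument staining. Recovery with fresh buffer implicates the old batch, while recovery only offline implicates heating or buffer delivery. If all fail, look at washing and detection.

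Don't compensate with stronger antibody or spend biopsy tissue on troubleshooting. Send urgent cases to another laboratory. Once controls recover, review every run since the service and repeat affected stains, including predictive markers such as PD-L1 and ALK.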